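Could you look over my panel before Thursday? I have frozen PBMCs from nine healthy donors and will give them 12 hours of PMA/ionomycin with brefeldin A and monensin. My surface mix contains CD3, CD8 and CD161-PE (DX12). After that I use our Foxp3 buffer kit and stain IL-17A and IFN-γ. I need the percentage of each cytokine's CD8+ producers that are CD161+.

Move CD161-PE out of the surface mix and into the cytokine mix. Your stimulation sharply lowers surface CD161, apparently because cells internalize it, so the current panel would underestimate both percentages. DX12 can still detect the protein in cells treated with Foxp3 buffers.

On Thursday, stain for viability, then CD3 and CD8. Fix, permeabilize and Fc-block. Incubate with the CD161, IL-17A and IFN-γ antibodies in permeabilization buffer for 30 minutes at 4°C, and give two washes in the same buffer. Carry unstimulated cells from every donor through these steps, and include permeabilized fluorescence-minus-one controls for gating.

Within live CD8+ T cells, calculate 100 × CD161+ cytokine+ count / total cytokine+ count. Label it as surface plus intracellular CD161.

The size of the undercount is poorly established, so also run your original order for three donors. Divide stimulated by unstimulated CD161+ frequency for each order. The revised order should come closer to one. If the ratio stays low, check cell death and shorten the stimulation.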